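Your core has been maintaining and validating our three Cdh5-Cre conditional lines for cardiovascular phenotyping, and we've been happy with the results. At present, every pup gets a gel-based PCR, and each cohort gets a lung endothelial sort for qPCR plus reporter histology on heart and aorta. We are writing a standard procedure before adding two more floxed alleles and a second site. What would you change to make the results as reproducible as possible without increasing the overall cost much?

I'd keep your approach, since it works, and move some effort from repeatedly validating established lines to qualifying the new alleles and second site.

The most useful addition is a PCR that distinguishes wild-type, floxed and deleted alleles, if yours doesn't already. A deleted band in a Cre-negative pup reveals germline recombination. Cre-positive ear biopsies normally show some deletion from endothelium and blood, so resolve suspicious breeders through their Cre-negative offspring. Keep genotyping every pup, with shared reference DNA and a no-template control, and confirm experimental animals at necropsy.

Specify breeding as hemizygous Cre-positive floxed males crossed to Cre-negative floxed females, using cohoused littermate controls and recording parents. Name the exact Cdh5-Cre strain and B6 substrain, SNP-check incoming lines, and supply both sites from the same stock. Freeze sperm and refresh the background every five to ten generations.

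For each new allele, measure deletion in three or four mice per genotype and sex, with qPCR targeting the floxed exon and protein confirmation where possible. Include cardiac endothelium, since neither lung nor a reporter guarantees deletion of that allele in the heart. Check leukocytes once too, because constitutive Cdh5-Cre also deletes in blood lineages, and phenotype one Cre-only cohort if you haven't already.

Once per line, add NeuN-stained dorsal root and nodose ganglia from several adults to your reporter histology. Constitutive Cdh5-Cre (JAX 033055) also recombines in these sensory neurons, which regulate cardiovascular reflexes, though other strains and alleles may differ. If they are labeled and normally express your gene, confirm key phenotypes with Tie2-Cre or adult-induced Cdh5-CreERT2, verifying that neurons are spared, before calling them endothelial.

To pay for this, reduce sorting and histology to annual checks once a line has passed three consecutive cohorts, repeating them after rederivation, transfer or an unexpected result. Bank frozen and fixed tissue from every cohort so that you can investigate later. Set acceptance limits from your historical data, for example at least 90% sort purity and 80% transcript reduction, and state what happens after a failure.

Before the second site starts, exchange blinded DNA, tissue and phenotyping files, then run one established line at both sites. Match age, diet, time of day, anesthesia and analysis settings, and always compare genotypes within each site, since phenotyping conditions are likely to vary more than the deletion does.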